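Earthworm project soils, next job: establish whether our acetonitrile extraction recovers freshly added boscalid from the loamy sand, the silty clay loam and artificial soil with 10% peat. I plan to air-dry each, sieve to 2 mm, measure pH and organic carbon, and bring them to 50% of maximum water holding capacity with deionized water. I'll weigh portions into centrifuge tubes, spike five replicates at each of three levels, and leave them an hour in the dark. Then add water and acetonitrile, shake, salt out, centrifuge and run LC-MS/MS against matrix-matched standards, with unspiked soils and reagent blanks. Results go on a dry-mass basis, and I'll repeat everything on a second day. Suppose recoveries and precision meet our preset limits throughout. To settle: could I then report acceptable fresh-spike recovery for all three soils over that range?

Boscalid is moderately hydrophobic and sorbs to organic matter, so the obvious worry is that one hour of contact makes extraction look easier than it would be after weeks in an earthworm test. Aged residues can indeed become harder to remove, especially from peat or fine aggregates. However, your claim is expressly about freshly added compound, and an hour is a reasonable contact time for that. Boscalid is also persistent and barely volatile, so appreciable loss during an hour in the dark is unlikely.

The soils could behave differently during extraction, with clay clumping and peat retaining both liquid and analyte. Bringing each to half its water holding capacity also leaves different amounts of water in the tubes. Yet adding water before shaking helps the solvent reach the sorption sites, and salting out drives boscalid strongly into the acetonitrile. More importantly, you test each soil separately at every level, so any substantial loss would appear in the recoveries. Spiking weighed portions in their extraction tubes also avoids errors from subsampling an unevenly mixed batch.

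A passing result could still mislead if ion enhancement or background boscalid offset an extraction loss. Matrix-matched standards, which I take to mean standards in each soil's own blank extract, address the first possibility without concealing losses during extraction. Unspiked soils and reagent blanks address the second, which matters because field soils can carry this fungicide from earlier use. Reporting on a dry-mass basis keeps the differing moisture contents from distorting concentrations, and the second day tests whether performance holds in another batch.

Air-drying and sieving may alter sorption somewhat, but they define the material tested rather than invalidate the measurement.

If your preset limits are met throughout, then yes, you could report acceptable fresh-spike recovery for all three soils over the tested range. I am confident that the risk of that statement misleading is low, since it makes no claim about aged residues, and I would go ahead as planned.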